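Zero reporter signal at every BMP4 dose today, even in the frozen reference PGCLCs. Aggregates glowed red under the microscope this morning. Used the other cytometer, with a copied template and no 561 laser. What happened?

Almost certainly the cytometer couldn't see your red reporter. The aggregates glowed and your reference cells also read zero, which points to detection rather than failed induction. Without a 561 nm laser, mCherry is barely excited. tdTomato usually works at 488 nm, though more dimly, so a complete blank there suggests the copied template is reading the wrong detector.

Check today's files first. Plot the reference against a negative sample in every recorded channel, especially the blue laser's PE detector (around 585/42), with compensation off. Rebuild the scatter and singlet gates too, since copied voltages and gates rarely transfer between instruments. If a positive population appears, you may only need to reanalyse. If that channel wasn't recorded, you'll need to rerun.

The simplest fix is to go back to your usual cytometer, using about 586/15 for tdTomato or 610/20 for mCherry. If you have to use this one with tdTomato, start a fresh template and set the PE voltage using reporter-negative cells and your reference. You may still lose dim cells, so don't compare percentages directly with earlier runs. If the reference stays blank on the 561 instrument, run QC beads and look at the cell suspension under the microscope, since the positive cells may have been lost during preparation.

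Keep leftover cells on ice in the dark and rerun them today with DAPI to exclude dead cells. Intact aggregates can stay in culture until tomorrow if you note the extra day. If you can't get a slot, fix dissociated cells in 2% PFA for 10 to 15 minutes, wash and store at 4°C, treating the reference identically. Alternatively, stain live cells for your usual surface markers, such as EpCAM and integrin α6 for human PGCLCs, in colours this machine can read.

Image any remaining aggregates now at one fixed exposure, so you have a rough dose response whatever happens.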